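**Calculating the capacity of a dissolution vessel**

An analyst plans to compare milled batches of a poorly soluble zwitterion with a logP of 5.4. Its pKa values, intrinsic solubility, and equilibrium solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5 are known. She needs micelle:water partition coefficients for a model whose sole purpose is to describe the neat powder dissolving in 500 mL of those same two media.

Fit the coefficients directly to the existing solubilities, using:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Take S0 as the intrinsic solubility and calculate the ionized solubility, Si, from the pKa values at each final pH. Set W to 55.6 M and bile salt concentration B to 0.003 M for FaSSIF or 0.015 M for FeSSIF. Solve for the neutral and ionized coefficients, Kn and Ki. Multiply S by 500 mL to obtain each vessel's capacity, and check it against the plateau reached with excess powder.

More care is needed when such coefficients must represent the intestine, which contains fatty acids that standard media omit. Limited evidence suggests that oleic acid can halve a lipophilic zwitterion's fasted solubility and shift fed solubility in either direction with pH. Food effect predictions therefore warrant separate fits with and without oleic acid and cholesterol.

Here, the fluid being modelled is the very fluid that was measured. No lipid is missing, and supplementing the media would make the coefficients less representative of the vessel.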